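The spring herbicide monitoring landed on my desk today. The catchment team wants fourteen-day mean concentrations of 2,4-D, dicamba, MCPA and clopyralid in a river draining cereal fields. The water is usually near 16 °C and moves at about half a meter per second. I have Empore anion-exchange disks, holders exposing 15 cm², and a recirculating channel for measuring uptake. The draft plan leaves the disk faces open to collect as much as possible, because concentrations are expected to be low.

Extra uptake is no use to me if I cannot process the disk. At this flow, bare disks may begin to fail physically at around day seven, which puts half of the calibration and every field sample at risk. I would leave them open only for a screen of one to four days. For this job, I am fitting 0.2 µm polyethersulfone membranes in both the channel and the river. The one-week limit is thinly supported and unexplained, so a few bare spares can show me how it applies here.

Preparation starts with an overnight methanol soak and a rinse for the membranes. I then take the disks through acetone, methanol, water, 1 M sodium hydroxide and water without letting them dry afterward.

Next comes recovery, for which I spike and dry some disks and elute each with 10 mL of 9:1 ethyl acetate/acetic acid. Clopyralid may come off poorly, probably because an acid with a pKa near 2 binds too tightly. I must drive off the acetic acid completely before methylating.

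For calibration, I pull replicates from spiked river water throughout the fortnight. Each sampler might clear up to about 0.1 L daily, which lets me schedule renewals before 10% of the volume is stripped. I measure the water before and after each renewal.

I then fit M(t) = M∞(1 − exp(−kt)) for each herbicide and draw a regression line through the masses up to its half-time, ln(2)/k. That slope over the mean water concentration gives Rs, and the field mean is M/(Rs × t).

I cannot promise fourteen-day deployments yet. Covered disks can be half equilibrated in six days, and staying out too long would bias my means downward. Unless the later points leave the slope essentially the same, I will combine consecutive shorter deployments, weighted by duration. At every retrieval, I will describe each disk's condition and check replicate agreement.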